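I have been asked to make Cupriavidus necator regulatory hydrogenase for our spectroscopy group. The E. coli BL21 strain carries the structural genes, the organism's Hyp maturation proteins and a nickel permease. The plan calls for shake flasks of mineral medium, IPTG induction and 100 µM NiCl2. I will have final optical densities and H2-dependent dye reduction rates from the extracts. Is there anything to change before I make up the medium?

The nickel deserves a moment's thought, because the best dose differs between labs. When does a generous dose cause trouble? It does so with this organism's soluble hydrogenase, made with its maturation proteins by M9 autoinduction. There, 1 µM is enough, and 25–100 µM adds nothing or lowers activity, substantially so with the permease HoxN1.

But mine is the regulatory enzyme, induced with IPTG in mineral medium. In that system, activity rises up to 100 µM even with a permease present, and growth suffers only from 500 µM. Nobody knows whether enzyme, medium or induction accounts for the difference. I don't need to know, since my plan matches on all three. Cutting back to 1 µM would mean importing a dose from the wrong system.

The evidence for that rise has little replication and lacks a comparison with 1 µM, so I will confirm it in small flasks beside the main batch. That needn't delay anything.

First, I will prepare the mineral medium with 100 µM NiCl2, then grow and induce as planned.

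Second, I will use the same starter for triplicate small cultures at 0, 1, 25, 100 and 500 µM, keeping medium and induction identical.

Third, I will read the final optical densities and prepare all the extracts in the same way.

Fourth, I will divide each dye reduction rate by the amount of protein assayed, so that a more concentrated extract doesn't pass for a better one.

Finally, I will note the lowest dose that gives full activity with acceptable growth, for use in later batches. If activity is poor throughout, I will look at induction, iron, harvest and lysis.

Nothing in the production recipe needs changing. I am going ahead at 100 µM.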